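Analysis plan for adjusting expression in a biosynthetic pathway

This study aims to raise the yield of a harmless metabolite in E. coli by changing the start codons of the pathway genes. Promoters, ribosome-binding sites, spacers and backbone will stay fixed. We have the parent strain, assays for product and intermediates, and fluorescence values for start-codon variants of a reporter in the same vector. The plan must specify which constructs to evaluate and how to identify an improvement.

We will randomize the start codon of each pathway gene and choose clones by measured output. Reporter values will not be used to include, exclude or rank variants. Codon strengths can differ severalfold between genes with identical upstream DNA, and even canonical starts can change order. A reporter-based shortlist could therefore miss the levels we need.

1. We will annotate in-frame starts within the first few codons of each gene. Where one exists, expression will not be taken as proof of initiation at the substituted codon.
2. Primers will carry N at all three start positions, and the genes will be combined by Golden Gate assembly. Pool sequencing must show roughly equal amounts of the four bases at each position.
3. Screen size will follow P = 1 − (1 − f)^n, where f is the acceptable fraction and P is the chance that n colonies contain an acceptable clone. Assuming f = 0.01, 300 colonies give about 95%. Because g genes yield 64^g combinations, many possibly inactive, a cheap signal such as color will be used for prescreening.
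4. Shortlisted clones will be compared with the unmodified parent for product, intermediates and biomass. Buildup of an intermediate will suggest that the following enzyme is limiting. Clones lacking canonical starts will remain eligible.
5. Leading clones will be sequenced, rebuilt and retested. Only gains that persist will count as improvements.
6. A gene will be described as turned down only after its protein is measured, with each construct piloted over a wide dilution series. In an operon, protein can rise after a standard start is replaced, even with unchanged mRNA.

Support for this approach is limited to a few genes in E. coli, and full randomization has not been shown to outperform smaller pools. If assay capacity is short, we will rank the standard start and its nine single-base variants on the target gene.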